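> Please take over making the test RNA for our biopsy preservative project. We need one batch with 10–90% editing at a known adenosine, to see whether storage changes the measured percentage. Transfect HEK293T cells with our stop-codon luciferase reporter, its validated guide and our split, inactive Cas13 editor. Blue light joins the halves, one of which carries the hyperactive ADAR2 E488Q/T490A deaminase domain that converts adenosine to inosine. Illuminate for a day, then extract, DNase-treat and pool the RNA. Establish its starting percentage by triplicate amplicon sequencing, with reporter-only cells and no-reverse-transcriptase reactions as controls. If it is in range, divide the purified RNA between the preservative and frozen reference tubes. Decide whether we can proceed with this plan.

What this batch has to supply is a real, stable percentage of inosine at one position, so I have considered what could imitate that or make it drift.

The most obvious concern is that a hyperactive deaminase may edit without light, either because the halves associate in the dark or because the deaminase half acts alone. That would matter if you were claiming light control. Here, an inosine made by either route is the same test material, so a dark control would not change your decision. Editing elsewhere in the transcriptome is similarly irrelevant, and any nearby edits will be present in both sets of tubes from the outset.

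A G in the sequencing reads could also come from a plasmid variant or a polymerase error, with no editing at all. Your reporter-only cells would expose both, and ordinary sequencing error is far below your 10% floor. Leftover plasmid could dilute the edited fraction and, by outlasting the RNA, mimic a loss of editing during storage. The DNase treatment and no-reverse-transcriptase reactions already address that.

Could the editor keep working in the preservative and raise the percentage? That would be a real possibility in stored cells or crude lysate, but you are dividing purified RNA, from which extraction has removed the enzyme. Differences in transfection or illumination between wells also disappear once the RNA is pooled. Both arms therefore start from the same material, and the triplicate sequencing gives you an estimate of measurement scatter against which to judge a later change.

The batch might fall outside 10–90%, but that is a wide target for a validated guide, and you measure it before committing any tubes. The eventual result will describe storage of purified RNA, which is the question this material is suited to answer.

None of these possibilities survives as a reason to alter the design, and I am confident it is fit for its purpose. Proceed as written, and divide the pooled RNA between preservative and frozen reference tubes once the starting percentage is confirmed in range.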